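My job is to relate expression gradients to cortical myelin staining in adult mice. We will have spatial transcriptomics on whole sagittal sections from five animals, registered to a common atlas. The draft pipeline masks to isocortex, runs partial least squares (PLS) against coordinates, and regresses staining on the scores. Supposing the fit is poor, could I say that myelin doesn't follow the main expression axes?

The mask comes before the learning step, so the model sees only one relatively similar set of tissues. If organ-wide axes pass through that set, they probably show up more clearly in the contrasts between compartments, which the mask removes.

A poor fit might then reflect badly estimated axes, and I'd be wrongly dismissing a relationship with myelin. Whole-brain fitting gives better cortical predictors in adult humans, on limited evidence. In mice I can only suspect it.

Before making that claim, I'll fit PLS across the entire brain and move the isocortex mask to the score-mapping step. I'll correct animal effects across structures together and cross-validate the component count, since the third human gradient isn't evident in mice. Then I'll bootstrap the R² difference against the draft pipeline. If early masking is the problem, the wider fit should explain staining better.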